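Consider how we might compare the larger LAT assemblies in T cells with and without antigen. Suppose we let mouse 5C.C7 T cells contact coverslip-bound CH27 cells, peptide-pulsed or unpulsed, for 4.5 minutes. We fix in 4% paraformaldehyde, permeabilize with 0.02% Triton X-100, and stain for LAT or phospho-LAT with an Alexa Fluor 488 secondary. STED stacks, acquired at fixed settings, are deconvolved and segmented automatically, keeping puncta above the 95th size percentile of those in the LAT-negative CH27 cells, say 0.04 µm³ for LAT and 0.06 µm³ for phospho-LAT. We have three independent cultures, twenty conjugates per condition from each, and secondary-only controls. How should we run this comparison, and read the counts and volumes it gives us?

If antigen drives LAT into larger assemblies, we expect pulsed conjugates to contain more retained puncta, larger ones, or both, particularly for phospho-LAT at the contact. We stain and image the two conditions side by side, choose conjugates blind to treatment, and check that secondary-only samples yield few objects. For each T cell we record punctum number, median volume and total punctum volume. We then summarize by culture, giving three paired comparisons.

We might wonder whether choosing the 95th percentile decides the result, since some background specks will pass and some real small complexes will be lost. To create an antigen effect, however, the specks would have to be more abundant in one condition, and both share the same cells, staining, settings and cut-off. They should add a similar small count to each. The discarded complexes lie within the size range of nonspecific staining and outside our question about larger assemblies. A somewhat different percentile would shift the absolute counts, median volumes and fold change, but is unlikely to reverse a clear difference.

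We therefore keep the cut-offs and compare pulsed with unpulsed cells within each stain. A consistent rise in count across the three cultures means that antigen produces more assemblies above 0.04 µm³ for LAT, or 0.06 µm³ for phospho-LAT, and a rise in median volume means that those assemblies are larger as imaged at 4.5 minutes.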